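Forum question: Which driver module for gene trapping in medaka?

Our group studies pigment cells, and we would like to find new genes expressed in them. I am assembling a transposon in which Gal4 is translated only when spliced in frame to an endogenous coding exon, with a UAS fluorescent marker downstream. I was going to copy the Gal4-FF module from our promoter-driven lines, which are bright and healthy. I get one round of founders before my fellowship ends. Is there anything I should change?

Best answer: Yes, start with Gal4-VP16. Your existing lines make Gal4-FF from its own start codon, where it performs well. In the trap it will be attached to another protein and limited to endogenous amounts, which probably leaves it too weak to see. Your only round could yield nothing.

People avoid Gal4-VP16 because it is toxic when overexpressed, but overt harm has not been apparent in zebrafish fusion traps, even bright ones. That experience is limited to one backbone and may not transfer to medaka, so run a pilot first.

Inject both versions, starting from the zebrafish doses of about 25 pg of plasmid with or without 25 pg of transposase mRNA. Photograph them with identical settings at a stage matching a three-day zebrafish, taking care not to score autofluorescent pigment cells. Controls lacking transposase should show no reporter. With transposase, look for labeled cells in nearly every embryo and strong or broad signal in 20–30%.

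If Gal4-FF looks dimmer, drop it. Raise the brightest 20–30% from the better vector, and later incross your lines to check their health.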